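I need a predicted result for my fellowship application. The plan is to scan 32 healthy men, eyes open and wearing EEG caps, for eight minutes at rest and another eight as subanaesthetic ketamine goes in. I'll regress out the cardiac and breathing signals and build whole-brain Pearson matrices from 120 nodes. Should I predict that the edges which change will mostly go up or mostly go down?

With that pipeline, mostly up. But if I also removed noise components identified by independent component analysis (ICA), I should expect far more significant edges, mostly down. That is a change in the overall balance, and individual edges needn't flip. A bare prediction of increased connectivity would quietly depend on my cleaning.

ICA probably reduces drug-related artefacts that resemble coupling, though it may take neural signal with them.

So the application needs three analyses, sharing 24 motion terms and a 0.01 Hz high-pass. I'll run my physiological model, then add FIX-labelled noise regressors, then swap those for an equal number of phase-scrambled versions, each scrambled until it correlates below 0.1 with its original.

I expect the scrambled model to keep giving increases, which would show that the components' content matters. If it followed ICA instead, I'd suspect general signal loss from extra regressors.

I'll predict increases without ICA and decreases with it, and commit to reporting both as dependent on clean-up unless all three analyses agree.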